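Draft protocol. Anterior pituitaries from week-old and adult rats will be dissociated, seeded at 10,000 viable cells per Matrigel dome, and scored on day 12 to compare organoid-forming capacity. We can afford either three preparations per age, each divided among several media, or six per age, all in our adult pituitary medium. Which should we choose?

Comments. Unequal survival during dissociation is the usual worry, but you seed by viable count. My concern is judging two populations under conditions developed for one. Whichever lies further from its optimum gets underrated. In neuroscience, even a shared rule for selecting time points can decide whether recorded or simulated neurons show the clearer pattern.

Your pups are the likely losers. In mice, factor-rich adult medium suppresses neonatal organoid formation and hides the age difference, whereas a reduced medium lifts neonatal yield without detectably changing adult yield. For rats this is only a suspicion, which your first option can test.

1. Make reduced medium from your base plus RSPO1, EGF, SB202190 and cholera toxin at the usual doses.
2. Split every preparation between reduced and complete medium.
3. Check whether pup counts rise while adult counts hold.
4. If not, omit factors singly from complete medium, then test the necessary ones together at both ages.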